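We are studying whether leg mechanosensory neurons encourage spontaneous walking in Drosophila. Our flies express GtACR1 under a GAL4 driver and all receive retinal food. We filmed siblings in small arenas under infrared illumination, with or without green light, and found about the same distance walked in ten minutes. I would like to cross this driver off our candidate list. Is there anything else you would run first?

Find out whether your unlit flies walk normally. If expression already compromises the neurons, green light may add little even though the cells matter. This can occur with miniSOG in worm touch neurons, although results there are mixed and may not extend to your channel. Check it directly.

1. Raise background-matched driver-only, effector-only, and transgene-free flies alongside expressing flies, all on retinal. Match their age, sex, and recording time.

2. Record each genotype with and without green light after the flies settle. Include a known slow walker to verify that the arenas reveal reduced activity.

3. Start with unlit expressing flies minus each unlit control, using confidence intervals that account for vial and day. Judge this by walking, since reflexes may survive.

4. Estimate silencing as the light-induced change in expressing flies minus that in nonexpressing controls.

If expressing flies already walk less, keep the driver on your list and try weaker expression or another insertion. If their baseline is normal, the assay detects slowing, and the channel does silence the cells, your negative result is informative.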